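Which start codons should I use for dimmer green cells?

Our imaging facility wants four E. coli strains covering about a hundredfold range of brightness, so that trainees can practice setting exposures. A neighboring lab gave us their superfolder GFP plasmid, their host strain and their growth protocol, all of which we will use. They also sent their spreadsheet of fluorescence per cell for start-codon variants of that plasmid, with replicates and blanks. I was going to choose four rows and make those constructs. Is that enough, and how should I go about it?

Yes, that is enough. What settles it is that you will express the very gene on which the spreadsheet was measured, in the same construct and host.

Such spreadsheets mislead when people use them to set the level of some other protein. The bases after the start codon then change, which can alter how the message folds or supply another place to begin translation. Even with everything upstream preserved, a codon may turn out several times stronger or weaker, and the steps of a ladder may trade places. Those users should randomize the start of their own gene and screen for the output they need. Your neighbors have already measured the variants on yours, so a screen would repeat their work.

Here is how I would proceed.

1. Subtract the blank from each entry, and divide by the blank-corrected value for the standard start.
2. Choose rows near 1, 0.2, 0.05 and 0.01. These give roughly even steps on a log scale. Take the nearest available values, and make sure the dimmest is clearly above the cells' own fluorescence.
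3. Ask whether those variants are still in their freezer. Otherwise, order a specific mutagenic primer pair for each of the three changes.
4. Sequence each finished plasmid across the promoter and the gene.
5. Grow the strains by the supplied protocol, along with cells lacking GFP. Image them at fixed settings without saturating the brightest, and compare background-corrected intensity per cell. This is ordinary quality control, and it also tells you whether your camera can see the dimmest strain.
6. Store glycerol stocks and start fresh cultures for each training session.

Revisit the choice if you later switch to a red protein or put a tag on the front of GFP, because the spreadsheet would then describe a different coding sequence. For the strains you have described, use it as it stands.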